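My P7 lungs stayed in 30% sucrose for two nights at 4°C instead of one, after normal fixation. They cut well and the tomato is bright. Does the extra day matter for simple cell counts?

No, the extra day doesn't matter, so go ahead and count. Two nights in 30% sucrose at 4°C is routine for fixed tissue, and many protocols simply say to leave it until it sinks. The sucrose is there to limit ice crystal damage, and once the tissue has equilibrated, another day changes very little. Good sections and bright tdTomato are the two things you would want to check, and you have both.

You can pool these lungs with ones that had a single night. Note the timing in your records, but there is no need for an extra control or a repeat.

For the counts themselves, I'd do the following:

1. Count tomato-positive cells with a clear DAPI nucleus, because thin alveolar cell processes can make one cell look like several.
2. Express the result as a fraction of total nuclei or of the relevant cell type, since differences in lung inflation change the number of cells per field.
3. Choose fields in the DAPI channel so that bright patches don't draw your eye. About five to ten fields across three well-spaced sections per pup is a reasonable start, with more if labeled cells are rare.
4. Keep section thickness and imaging settings consistent, and treat each pup as one replicate.

For the next batch, one or two nights is fine, as is a weekend. Lungs with trapped air may keep floating even when fully infiltrated, so don't wait indefinitely for them to sink. If you need to hold them much longer, embed them in OCT and store the blocks well wrapped at minus 80°C.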